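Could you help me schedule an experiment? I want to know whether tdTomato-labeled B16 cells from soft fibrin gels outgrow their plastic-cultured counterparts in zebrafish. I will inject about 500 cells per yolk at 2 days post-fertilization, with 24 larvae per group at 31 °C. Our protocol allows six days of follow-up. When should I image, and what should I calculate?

Most people would compare day 6 with baseline, but that can miss the growth entirely. Expect roughly 1.7-fold burden from plastic and 2.5-fold from fibrin by day 3, then sudden losses at 5 to 6 days post-fertilization. Other labs get mixed results, including flat or declining yolk grafts, so pilot the perivitelline space alongside yolk and image daily. Sum area × mean intensity per larva. If burden peaks, report peak/baseline and final/peak; otherwise, report final/baseline. Test any drop with tolerated dexamethasone versus vehicle, since rescue suggests host immunity.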